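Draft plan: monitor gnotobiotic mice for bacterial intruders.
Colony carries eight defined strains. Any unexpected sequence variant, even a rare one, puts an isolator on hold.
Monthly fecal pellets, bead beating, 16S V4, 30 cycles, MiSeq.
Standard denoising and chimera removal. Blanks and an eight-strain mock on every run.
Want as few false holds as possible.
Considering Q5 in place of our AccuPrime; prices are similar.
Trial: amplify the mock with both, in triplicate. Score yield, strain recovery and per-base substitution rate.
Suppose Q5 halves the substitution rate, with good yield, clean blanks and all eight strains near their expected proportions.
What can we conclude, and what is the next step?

The per-base substitution rate counts mismatches between reads and the eight reference sequences. A hold, however, is triggered by a distinct unexpected sequence that survives denoising and chimera removal. Treating the first as a predictor of the second assumes that substitutions are the main source of surviving artifacts, and the trial as scored does not show this.

Scattered substitutions are exactly what denoising handles best. They produce rare neighbors of an abundant sequence, which are folded back into their parent. An early polymerase error can occasionally survive, so higher fidelity may help somewhat, but halving a class of errors that is mostly removed already could change the number of holds very little.

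Chimeras behave differently. Over thirty cycles, incompletely extended products can prime on the conserved stretches of another strain's 16S gene. The resulting hybrid may contain no miscopied base, and the same hybrid can form repeatedly, so the denoiser accepts it as real. Chimera filters catch many but can miss those with similar parents, breakpoints near an end or multiple crossovers. Their formation depends on the enzyme and cycling conditions in ways that fidelity does not predict. Q5 could therefore halve substitutions while producing more false holds, although that is a risk and not an established outcome.

The other favorable results do not close this gap. Clean blanks argue against reagent contamination, but contain no mixed templates to recombine. Good yield and correct proportions show that the residents amplify well, yet are fully compatible with a few rare artifacts, any one of which stops an isolator.

The supposed result establishes only that Q5 amplifies this community well with fewer substitutions. The next step needs no new sequencing: pass the six existing libraries through the production pipeline at equal, routine depth and count the unexpected variants remaining in each, noting which are mosaics of resident strains. If Q5 consistently leaves fewer, adopt it. If it leaves more, or the enzymes cannot be distinguished, keep AccuPrime. Until that count is made, monitoring stays on AccuPrime.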